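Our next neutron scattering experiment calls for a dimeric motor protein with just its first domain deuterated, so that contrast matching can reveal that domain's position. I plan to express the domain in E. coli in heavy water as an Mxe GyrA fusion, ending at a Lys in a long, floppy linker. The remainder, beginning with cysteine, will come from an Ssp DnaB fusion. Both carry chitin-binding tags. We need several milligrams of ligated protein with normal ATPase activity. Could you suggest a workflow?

What stands out is the Lys immediately ahead of Mxe GyrA in a floppy linker. Although tables call them safe, Lys, Arg and Gln junctions often lose about half the fusion inside the cell at 25–37 °C. You would be deuterating protein that never becomes thioester. Gly, which the tables discourage, gives good fragment yields.

This is known from one large, dimeric protein, and not all labs see the same thing. Check your motor in ordinary medium first.

1. Clone several split positions. This matters most, as moving the junction can bring the loss down to about a tenth. Include Gly where tolerated, alongside the native residue. Substitution alone may not help, because the neighboring sequence could be responsible.
2. Express for 6 hours at 25 °C and judge the intact fraction on a gel. Examine the DnaB partners too, since they lose anything from none to all, depending on the site.
3. If a GyrA fusion cleaves early, shift the site or try 18 °C. Cooling appears to lower expression as well as cleavage, so compare intact fusion per liter.
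4. Bind the GyrA fusions to chitin with no thiols present. Cleave in 500 mM HEPES, pH 7.4, with 200 mM MESNA for over 12 hours at room temperature. If much fusion remains uncleaved on the beads, try a different residue.
5. Ligate in the same buffer, using 0.6–1.5 mM thioester and 0.2–0.3 mM partner, held equal between candidates. Even with Gly, plan on only 30–40% for large, folded pieces.
6. Should ligation remain poor, use in vitro trans-splicing with split Npu DnaE, provided both fusions are soluble. It gives 70–80% at about 0.1 mM each, but changes seven linker residues.
7. Measure each product's ATPase activity.

Spend your heavy water on the junction giving the most active ligated motor per liter, and repeat the gel check on that culture.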